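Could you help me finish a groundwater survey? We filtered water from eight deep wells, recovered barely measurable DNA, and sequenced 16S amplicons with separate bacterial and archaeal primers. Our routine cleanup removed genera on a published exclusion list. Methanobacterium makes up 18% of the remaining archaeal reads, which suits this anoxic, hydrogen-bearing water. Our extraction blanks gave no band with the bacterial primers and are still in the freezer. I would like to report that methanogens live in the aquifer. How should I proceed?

Start by amplifying those frozen blanks with your archaeal primers and sequencing them, even if no band appears. Archaea, including methanogens, can turn up in extraction blanks, and a bacteria-specific reaction cannot rule them out. Published contaminant lists come mainly from bacterial surveys, so your Methanobacterium could survive cleanup wherever it came from. Suitable chemistry cannot establish its origin.

1. Gather the extraction blanks, no-template controls, field blanks, and any drilling or service water. Sequence them with both primer sets. Leftover reagents from the same lots are a partial substitute for missing laboratory blanks.

2. Return to the unfiltered data. Compare each methanogen variant with the controls at single-nucleotide resolution, recording its counts and how many libraries contain it. Matches in laboratory blanks suggest laboratory contamination, while matches only in field controls suggest introduction during sampling.

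3. Investigate matches before deleting them. If neighboring or co-sequenced samples are rich in a variant, aerosols or barcode errors may have carried it into a blank. Also inspect the genera you removed, since reads below roughly 97% identity to references may be misclassified residents.

4. Recalculate the share before cleanup. Removing a fraction f of reads multiplies the remaining proportions by 1/(1 − f), so discarding half doubles them. No safe abundance cutoff is established.

5. Run SourceTracker with the controls as sources, remembering that its "unknown" fraction can contain unsampled contaminants. Corroborate the methanogens through independent extractions, genomes, or cultures.

6. Call variants probable residents if they recur in samples and are absent from suitable controls. Call them possible contaminants if they are comparably represented in controls. If no usable controls remain, report their percentage and say that their origin is unresolved because contamination could not be excluded.

Your methanogens may well be real. How often they enter blanks is poorly known, so your own controls must guide the claim.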